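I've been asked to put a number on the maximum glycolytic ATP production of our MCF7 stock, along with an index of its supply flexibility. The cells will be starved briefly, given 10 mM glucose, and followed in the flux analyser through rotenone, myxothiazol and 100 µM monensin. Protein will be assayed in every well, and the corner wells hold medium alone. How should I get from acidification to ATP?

Uneven seeding is the obvious worry, but the protein assay covers that.

What bothers me more is that I'd be measuring a total and naming it after one contributor. Anything else that feeds the signal gets credited to that contributor, and a blank only removes what it reproduces. Surface chemists meet this when grafting thiols to thin chitosan films on gold: total sulfur overstates grafting, because it can include sulfur bound to the metal.

My total is acid. Stopping respiration removes one rival source, but doesn't show that only glycolysis is left, and my corner wells can't mimic drugged cells. I could make the stock look both more capable and more flexible than it is.

In fact, MCF7 cells under this treatment show about 15–18% of their glucose capacity with no sugar at all, even after the standard corrections. The source is unknown, and the figure rests on one protocol, so I need my own.

I'll add glutamine-only and pyruvate-only wells, with the same starvation, injections and timing. For every well I'll subtract the cell-free background, divide by that medium's buffering power, convert at one ATP per proton and normalize to protein. I'll report the glucose value G, each sugar-free value B, and B/G. Since the background may differ with glucose present, G − B will be only a sensitivity estimate, and I'll give the flexibility index both with and without B.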